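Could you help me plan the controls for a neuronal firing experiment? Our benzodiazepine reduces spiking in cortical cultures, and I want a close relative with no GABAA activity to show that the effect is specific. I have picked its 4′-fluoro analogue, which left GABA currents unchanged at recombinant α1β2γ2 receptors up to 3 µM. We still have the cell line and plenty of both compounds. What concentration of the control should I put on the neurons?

First establish that it is a negative control. Your recording shows a net effect, and 4′-halogenated analogues may combine benzodiazepine-site potentiation with inhibition elsewhere. A balance in your cell line need not hold in neurons with other receptor subtypes.

1. Return to the cell line, set GABA near EC10, and verify that 3 µM flumazenil eliminates diazepam's enhancement.
2. Record the analogue across 1–3000 nM with and without that flumazenil concentration. Pre-apply both drugs, and change cells if washout is poor.
3. Normalise the flumazenil series to GABA plus flumazenil, and the other series to GABA alone. Correct both with time-matched controls, and obtain at least four independent experiments.
4. Choose another control if the flumazenil series declines with concentration to a plateau whose confidence interval lies below 1.
5. If neither series moves, check for silent binding by diazepam competition, then match your active drug's concentration within the tested range.

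Support for this masking is narrow and comes from one subtype, so also check your chosen control on GABA currents in the neurons themselves.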